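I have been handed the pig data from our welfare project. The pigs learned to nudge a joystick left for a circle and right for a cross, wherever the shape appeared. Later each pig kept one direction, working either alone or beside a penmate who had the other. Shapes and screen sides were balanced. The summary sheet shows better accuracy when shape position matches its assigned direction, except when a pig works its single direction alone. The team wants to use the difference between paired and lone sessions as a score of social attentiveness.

The usual move would be to subtract the solo compatibility effect from the joint one, but that trusts a zero that might be pure arithmetic. These pigs were only ever taught to push. A pig that pushes on every solo trial gets its own shape right and the other shape wrong, scoring 50% on compatible and incompatible trials alike. That could even give me a significant interaction.

My first and most important job is therefore to open the raw logs. For every pig and condition, I will list absolute accuracy, the push rate to its own shape (H) and the push rate to the other shape (F). Here accuracy equals (H + 1 − F)/2. If H clearly exceeds F, I can proceed. If both are close to one, I need to teach waiting:

1. I will present shapes centrally, beginning with trials on which errors are impossible, then allowing mistakes. Correct pushes and correct waits both earn food.
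2. I will stretch the wait from about one second to the whole response window, advancing after two consecutive 40-trial blocks at 80% correct.
3. Each session will require eight out of ten on a refresher, and I will keep watching H and F during testing.
4. I will run solo sessions with and without food for waiting, in counterbalanced order. The fed version matches paired sessions in which a penmate's success feeds both pigs.
5. I will collect all conditions afresh and test compatibility by condition in a binomial mixed model.

An effect in lone pigs would show that no penmate is needed. A directional nudge is itself spatial, so a single button is worth trying. An effect confined to pairs would still need a matched nonsocial control. If the control failed and we cannot retest, these data cannot establish co-representation.

Evidence on retraining is thin and labs disagree, so I must see what our own pigs do, remembering that earlier training may carry over.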